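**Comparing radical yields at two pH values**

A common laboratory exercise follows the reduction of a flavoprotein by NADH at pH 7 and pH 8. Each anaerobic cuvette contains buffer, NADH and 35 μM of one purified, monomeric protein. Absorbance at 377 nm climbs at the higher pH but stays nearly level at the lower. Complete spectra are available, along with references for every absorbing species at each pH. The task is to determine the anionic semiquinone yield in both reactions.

Begin by asking whether the references represent the species in the cuvette. They can fail when a second protein binds the flavoprotein and alters the radical's absorbance, in which case yields need an independent spin count. These cuvettes hold a single monomeric protein, and the references match each pH. Ordinary spectral fitting is therefore appropriate.

The level trace still needs interpreting. Semiquinone formation raises absorbance at 377 nm, whereas NADH consumption and hydroquinone formation lower it. These contributions can cancel at one wavelength, but their different shapes allow a full spectrum to separate them.

1. Subtract the appropriate buffer blank and account for dilution on adding NADH. Discard wavelengths where absorbance exceeds the instrument's linear range.

2. Assemble the references for the relevant pH on a common wavelength scale. Include NADH and the oxidized, semiquinone and hydroquinone forms. Add the hydroquinone–NAD⁺ charge-transfer complex if its broad band appears near 650 nm.

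3. Solve A(λ) = l × Σ εᵢ(λ)cᵢ by least squares, where l is path length, εᵢ is each species' absorption coefficient and cᵢ is its concentration. Allow no negative concentrations, and require the flavin species to add up to the total flavin present.

4. Plot observed minus calculated absorbance. Random scatter supports the model, while a recurring band suggests a missing species or a faulty reference.

5. Check the electron balance. Each NADH consumed supplies two electrons, each semiquinone holds one, and each hydroquinone holds two, including any in the charge-transfer complex. A shortfall should prompt a search for oxygen or another acceptor.

6. Divide the endpoint semiquinone concentration by the protein concentration, and repeat with independent samples to estimate uncertainty.

Report these fitted values as the yields. When the residuals and electron balance are satisfactory, a difference larger than the uncertainty can be attributed to pH.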